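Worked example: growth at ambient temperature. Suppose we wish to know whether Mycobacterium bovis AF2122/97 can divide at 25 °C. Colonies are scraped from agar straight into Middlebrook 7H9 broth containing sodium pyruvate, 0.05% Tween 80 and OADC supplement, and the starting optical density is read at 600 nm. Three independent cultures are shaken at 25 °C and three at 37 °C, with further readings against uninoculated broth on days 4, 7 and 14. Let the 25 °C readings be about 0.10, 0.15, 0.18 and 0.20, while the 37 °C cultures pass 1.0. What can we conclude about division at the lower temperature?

I notice that the whole signal at 25 °C is one doubling of optical density in two weeks, and that it is levelling off: the reading gains 0.08 in the first week and only 0.02 in the second. The same broth supports readings above 1.0, so nutrient exhaustion cannot explain that slowing.

If I called this division and was wrong, where would the error have entered? I come back to the inoculum. M. bovis colonies are waxy and cohesive, and these were scraped straight into broth and read without being dispersed. Cells packed in large clumps contribute much less turbidity than the same cells spread out, and the clumps also settle out of the light path. Days of shaking in Tween 80 would loosen them, raising the reading towards a plateau with no new cells. The effect need only be twofold, which is quite plausible for scraped colonies. The blank contains no clumps, and real growth swamps the effect at 37 °C, so neither control would expose it.

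I also wonder whether cells from a warm plate could elongate or finish divisions already under way before stalling. That could supply part of such a small rise without showing sustained replication in the cold.

So I cannot conclude that M. bovis divides at 25 °C. My likeliest reading is clump dispersal, perhaps with some residual growth, although very slow division isn't excluded. I would repeat the experiment from a dispersed liquid preculture in Tween, remove remaining clumps, allow it to adjust to 25 °C, and include a parallel culture in which growth is blocked. I would follow total genome copies by quantitative PCR after thorough lysis, since colony counts also rise when clumps break up. A sustained increase over several doublings, absent from the blocked culture, would convince me.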